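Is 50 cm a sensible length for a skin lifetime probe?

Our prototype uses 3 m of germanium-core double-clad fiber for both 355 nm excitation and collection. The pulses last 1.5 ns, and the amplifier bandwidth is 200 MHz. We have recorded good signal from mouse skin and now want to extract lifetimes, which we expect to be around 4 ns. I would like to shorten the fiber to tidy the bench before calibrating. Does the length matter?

Accepted answer: Yes, keep about 1.6 m or more. The fiber produces fluorescence that filters cannot distinguish from skin's. Cutting it removes little of this, because with a cladding launch most is generated at the input. What length buys you is delay, roughly 10 ns per meter. At 50 cm, skin emission would arrive only 5 ns behind the fiber's burst, probably on its tail, and including that burst makes lifetimes read low.

Align into the inner cladding, avoiding the core as far as possible. Before cutting, record saline and see how long the burst takes to die away, since the suggested length rests on a single system. Leave enough fiber for skin emission to arrive after that.

Then gate from the minimum between the pulses through about 25 ns of decay. Subtract the baseline, take the centroid, and subtract the instrument delay, which is a known dye's gated centroid less its lifetime.

Keep the burst below detector saturation, and avoid fluorescent glue at the tip, whose light would arrive with the skin's.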